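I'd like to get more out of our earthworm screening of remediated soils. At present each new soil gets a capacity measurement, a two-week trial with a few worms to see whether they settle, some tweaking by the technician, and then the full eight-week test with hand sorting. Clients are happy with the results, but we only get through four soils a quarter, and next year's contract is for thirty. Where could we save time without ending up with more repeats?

I'd run the soils in overlapping batches and replace hand sorting with heat extraction. The eight weeks are mostly waiting, so three soils started every four weeks would give you about 33 a year over eleven starts, with a little room for repeats.

- Standardise the preparation. Measure water holding capacity, pH and conductivity for the whole batch on arrival. Go through the technician's past adjustments and turn them into written rules, since that judgement is probably what keeps your repeats down.
- If those adjustments are mostly to water, set moisture by suction. The usual 40 to 60% of capacity tends to leave natural soils too dry, because fine pores hold water tightly. Start near 70%, or 75% for fine soils, check a worm-free box with a tensiometer after two days, and adjust to match your artificial soil, about −40 hPa (pF 1.6). That's a working target, so confirm it in your first settling trials.
- Shorten the settling trial for ordinary soils. A 48-hour check of burrowing and condition should catch the obvious problems. Keep the full two weeks for saline, very acidic or alkaline, heavy or oily soils, and run it while the previous batch incubates. Check your records first to see how often the second week changed a decision.
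- Extract juveniles in a water bath rising from 40 to 60 °C, which brings them to the surface in roughly 20 to 30 minutes. Hand sort the residue for the first couple of batches to confirm recovery, especially in clays.
- Share one set of artificial soil controls across each batch, keeping site reference soils where needed. Use eight control replicates, because a failed control now costs three tests.
- If you currently run dilution series, ask whether clients would accept undiluted soil against a reference, with dilutions only for failures.

Keep the full eight weeks and your replication for the final test. Avoidance tests are useful for prioritising soils, but they won't replace a reproduction result.

The likeliest new bottlenecks are worms and shelf space. Start synchronised cultures monthly, at least three months ahead, and allow room for two batches plus trials. Ask the client to stagger deliveries, and try one batch of three this quarter, logging staff hours. If counting still holds you up, book extra help for harvest days or subcontract the peaks.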